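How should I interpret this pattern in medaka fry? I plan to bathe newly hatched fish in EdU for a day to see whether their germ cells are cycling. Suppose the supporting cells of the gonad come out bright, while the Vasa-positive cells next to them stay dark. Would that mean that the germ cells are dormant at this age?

Your only positive control is a different cell type. In larval zebrafish, EdU immersion can label soma while missing multiplying germ cells. That is a risk in medaka, not an established fact, and results differ between labs even in zebrafish.

Check your protocol at a stage when germ cell counts rise. At your chosen age, count germ cells in untreated siblings two days apart, and stain unexposed fry for Vasa and phospho-histone H3. If numbers climb without labeling, EdU is missing proliferation. Hold off on claiming dormancy unless these independent readouts agree.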